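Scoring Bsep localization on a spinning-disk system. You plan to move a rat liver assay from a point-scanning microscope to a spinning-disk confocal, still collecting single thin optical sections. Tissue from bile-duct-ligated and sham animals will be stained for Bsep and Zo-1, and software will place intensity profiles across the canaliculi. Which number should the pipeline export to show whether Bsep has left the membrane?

The usual choice is the fraction of signal inside the canaliculus, but it distinguishes ligated from control liver poorly. Reading the midpoint is no cure: center/cytoplasm detects internalization less strongly than a ratio taken at the tight junctions, and center/junction misses it.

Leave the center out. Sum Bsep over both sides of each profile in three zones: M, a 0.5 µm window on each Zo-1 peak; N, a 0.5 µm cytoplasmic window near the membrane; and F, a 1 µm window farther into the cell. M/(N + F) falls as Bsep is internalized.

Select the profiles using Zo-1 alone. Require peaks 0.8–2.5 µm apart with heights within 15%, a valley below 20% of the lower peak, and flat tails. Then rank them, weighting peak symmetry and valley depth equally, and retain the best 20–30 per image. If two shams appear to differ, check that this ranking ran, since omitting it can produce such differences.

Whole-profile variance is the better score for lines drawn by hand. For this automated pipeline, export M/(N + F).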